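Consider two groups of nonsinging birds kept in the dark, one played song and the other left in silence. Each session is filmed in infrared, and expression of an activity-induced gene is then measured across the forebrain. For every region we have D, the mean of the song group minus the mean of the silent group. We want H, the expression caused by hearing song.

Moving also induces these genes, notably around the song nuclei. Treating contributions as roughly additive, expression = baseline + hearing + movement, so D = H + M(song) − M(silence), where M is movement-driven expression. Playback provokes hopping even in darkness, so the M terms fail to cancel.

Both approach zero in motionless birds. Therefore, score the videos, fix a cutoff from resting controls before viewing sections, and compute D using only awake birds below it. If a fraction p qualifies, keeping n requires testing n/p. Losing half the listeners is plausible but weakly established, so pilot p.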